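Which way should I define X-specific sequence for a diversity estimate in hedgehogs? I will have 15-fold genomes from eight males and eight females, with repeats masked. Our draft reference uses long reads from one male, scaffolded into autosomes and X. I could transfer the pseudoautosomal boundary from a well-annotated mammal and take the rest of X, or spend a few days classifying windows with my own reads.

Transferring a boundary allows only two answers, X-specific or pseudoautosomal, while the DNA behind your draft had a third kind of sex-linked sequence. When a classification has no slot for something present in its input, that material can be absorbed into the slots available.

Your male's Y could therefore be sitting within the X scaffold, or even an autosome. In such a block you would assume 24 sampled chromosomes where there are eight, and mix Y variation into your X estimate, probably lowering it. Misplacements can span megabases, but whether your draft has any is only a suspicion until you look.

Use your own reads. Normalise each animal to its autosomes, retain zero-depth positions, and widen the windows until autosomal ratios settle. Female-to-male depth should be near two for X-specific sequence and near one for pseudoautosomal sequence. Below about 0.3, treat the window as candidate Y and test it by male-specific PCR. That threshold can miss a quarter to a third of Y fragments, so see where Sry falls and leave ambiguous windows out. Estimate diversity from the windows that cluster around two.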